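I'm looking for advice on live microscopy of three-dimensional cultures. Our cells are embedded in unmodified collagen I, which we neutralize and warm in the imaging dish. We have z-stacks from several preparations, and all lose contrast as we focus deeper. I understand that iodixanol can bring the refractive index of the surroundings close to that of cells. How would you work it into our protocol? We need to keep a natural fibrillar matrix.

Introduce it only after the gel has formed. Treating it as one more ingredient in the cold mix is likely to give you no gel, because iodixanol interferes with collagen's assembly into fibrils. Roughly 3% can be enough, and you will need about 22% w/v. Removing it restores the ability to gel, but also removes the optical benefit.

Begin with a cell-free pilot. Leave one sample untreated, soak a second after it sets, and mix iodixanol into a third before warming. Assess them by tilt or rheometry, as a good optical match makes even a sound gel less cloudy. If the third alone stays fluid, that points to iodixanol. Watch the second for as long as you intend to image, since the stability of existing fibrils in this medium is still an assumption.

Next, prepare the cultures. Neutralize on ice at normal 1x salt, add a cell suspension free of iodixanol, and pour a thin layer. Incubate for 30–60 minutes at 37°C, moving on only when it is turbid and holds its position in a tilted dish.

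Then bring up the index. Make isotonic medium using the estimate n = 1.335 + 0.0016 × percent iodixanol, aiming for 1.37–1.375. Lay it over the gel and change it two or three times, because the trapped water weakens each addition. Equilibration takes roughly the square of the thickness divided by diffusivity, so plan on an hour at 1 mm or four at 2 mm.

Finally, read the bath on a refractometer and adjust it for the sharpest deep images. Leave iodixanol in the dish on the microscope, or it will wash out. Compare viability and spreading with untreated cultures.

Covalently photocrosslinked collagen can set with iodixanol already present, but it may not give you the fibrils you need.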